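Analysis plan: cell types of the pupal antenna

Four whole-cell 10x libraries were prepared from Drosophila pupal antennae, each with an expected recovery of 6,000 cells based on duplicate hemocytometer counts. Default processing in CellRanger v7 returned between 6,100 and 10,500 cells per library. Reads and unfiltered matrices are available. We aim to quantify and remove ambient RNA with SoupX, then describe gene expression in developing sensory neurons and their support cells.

Cap the cell calls with `--force-cells=7200` before running SoupX on any library that shows both excess calls and a separate low peak in its log UMI histogram. Such a peak probably consists of empty droplets or damaged cells. Leaving it among the default calls can raise estimated contamination severalfold, so that correction takes real expression from intact neurons. Libraries with neither sign will keep their automatic calls.

The cap starts 20% above expected recovery and will be raised if the low peak disappears entirely, because losing it may mean losing good cells too. We will then set a separate UMI threshold for every capped library at the minimum between its peaks. Barcodes below it will be excluded unless provisional clustering shows distinctive markers that suggest a real RNA-poor population.

Retained cells will be reclustered and supplied to SoupX with the unfiltered matrix. Support for this approach comes from one tissue, without an independent measure of contamination. We will therefore compare `autoEstCont` results at several neighboring caps and apply `adjustCounts` only when they are stable and plausible.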